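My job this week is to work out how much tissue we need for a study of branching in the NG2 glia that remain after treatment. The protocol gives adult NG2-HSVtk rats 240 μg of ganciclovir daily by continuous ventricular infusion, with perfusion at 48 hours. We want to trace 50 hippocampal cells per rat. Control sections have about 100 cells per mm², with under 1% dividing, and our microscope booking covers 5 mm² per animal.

Normally I would estimate killing from the division rate, add a generous margin, and calculate the area needed. That assumes the survivors keep resting. In fact, NG2 glia divide when neighbors vanish, apparently so promptly that continuous drug catches nearly all of them within two days.

The area required is target count ÷ (control density × surviving fraction). A seemingly cautious guess of 30% survival gives under 2 mm². But I should expect less than 1% survival, which means over 50 mm². Our booking would yield a handful of cells at best.

At 24 hours, survival should be around 15%, so I would need about 3.3 mm². I will propose that time point and keep the full 5 mm², because animals vary widely at that stage. I will trace only NG2/Olig2 double-positive cells to exclude debris and pericytes, and note that early inflammation could itself affect branching.

Other groups have had mixed outcomes with this ablation, so I will count pilot sections from the infused side before fixing the schedule.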